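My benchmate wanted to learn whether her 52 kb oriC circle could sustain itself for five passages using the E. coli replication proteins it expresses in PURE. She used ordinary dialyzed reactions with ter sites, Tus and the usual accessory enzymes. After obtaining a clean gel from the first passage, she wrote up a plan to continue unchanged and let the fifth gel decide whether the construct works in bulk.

The small, fast-replicating circles that overrun such passages probably arise during incubation, when large circles break and rejoin. Their appearance depends on reaction conditions. A poor fifth gel would therefore show neither that her construct is defective nor that it needs droplets. Her clean first gel settles little, and the accessory enzymes alone will not prevent these byproducts.

She should start two series from the original DNA. One should contain 8% (w/v) dextran 200,000 in both the reaction and the outer buffer at every passage, and the other should omit it. Each starts at 50 pM and shakes for nine hours at 37°C. After letting intermediates finish in an aliquot, she should measure full-length supercoiled DNA and dilute the reaction back to 50 pM.

The informative lanes begin at passage three. With dextran, she can expect steady yields and suppressed lower bands even though proteins remain shared. She should also sequence the endpoint for changes that leave size unaltered. How dextran protects remains a hypothesis, and going beyond five passages would need a separate test.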